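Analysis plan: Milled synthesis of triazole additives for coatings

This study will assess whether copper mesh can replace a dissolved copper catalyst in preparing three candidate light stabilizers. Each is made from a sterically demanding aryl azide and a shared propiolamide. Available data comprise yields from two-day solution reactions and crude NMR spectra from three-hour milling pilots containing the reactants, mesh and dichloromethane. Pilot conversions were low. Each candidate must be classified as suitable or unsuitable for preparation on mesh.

Classification will rest on runs containing 1.0 equivalent of sodium ascorbate and milled for 8 h. The pilots will not count as failures, because even metallic copper can benefit from ascorbate, and short runs without it can underestimate attainable yields severalfold.

Azides will first be assessed for thermal and impact stability and freed of sodium azide, which forms explosive compounds with copper or dichloromethane. Each pair will then be milled at 30 Hz with and without ascorbate. Both arms will use 0.025 mmol of alkyne, 1.5 equivalents of azide, acid-rinsed mesh at eight times the alkyne's mass, and 0.23 µL of dichloromethane per milligram of solids including mesh.

Conversion will be determined by internal-standard NMR at 3, 6 and 8 h, with later points added while it increases. The ascorbate effect will be the difference between arms at matched times, and any speed comparison with copper salts will also use equal times. Etching will be recorded qualitatively. Because prior evidence is sparse, runs will be duplicated and conclusions restricted to the tested scale.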